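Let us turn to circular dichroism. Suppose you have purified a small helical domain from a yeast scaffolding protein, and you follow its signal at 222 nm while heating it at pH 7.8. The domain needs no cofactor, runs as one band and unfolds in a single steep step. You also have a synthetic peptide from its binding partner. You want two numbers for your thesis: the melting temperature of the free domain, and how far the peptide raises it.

Before you call that domain free, ask what it collected on the way to your cuvette. Surface histidines and carboxylates can pick up zinc from reagents or equipment, and metal bound to the folded state raises Tm, whichever instrument is watching. The curve can still look perfect.

So keep half your sample untreated. Wash Chelex resin and equilibrate it until the pH holds. Then treat the protein, the buffer and the peptide separately, at about 50 mg per mL for an hour. Remember the peptide, because it can bring metal straight back. Remove the resin, recheck pH and concentration, and melt both halves in triplicate, with and without peptide, under matched conditions.

Your baseline is the treated Tm, and your shift is treated with peptide minus treated alone. If treatment lowers Tm beyond the scatter, check that 1 mM EDTA agrees, that a second treatment changes nothing, and that one equivalent of zinc raises Tm again. That last check helps exclude damage. We don't know how often stray metal matters, so test your own preparation.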